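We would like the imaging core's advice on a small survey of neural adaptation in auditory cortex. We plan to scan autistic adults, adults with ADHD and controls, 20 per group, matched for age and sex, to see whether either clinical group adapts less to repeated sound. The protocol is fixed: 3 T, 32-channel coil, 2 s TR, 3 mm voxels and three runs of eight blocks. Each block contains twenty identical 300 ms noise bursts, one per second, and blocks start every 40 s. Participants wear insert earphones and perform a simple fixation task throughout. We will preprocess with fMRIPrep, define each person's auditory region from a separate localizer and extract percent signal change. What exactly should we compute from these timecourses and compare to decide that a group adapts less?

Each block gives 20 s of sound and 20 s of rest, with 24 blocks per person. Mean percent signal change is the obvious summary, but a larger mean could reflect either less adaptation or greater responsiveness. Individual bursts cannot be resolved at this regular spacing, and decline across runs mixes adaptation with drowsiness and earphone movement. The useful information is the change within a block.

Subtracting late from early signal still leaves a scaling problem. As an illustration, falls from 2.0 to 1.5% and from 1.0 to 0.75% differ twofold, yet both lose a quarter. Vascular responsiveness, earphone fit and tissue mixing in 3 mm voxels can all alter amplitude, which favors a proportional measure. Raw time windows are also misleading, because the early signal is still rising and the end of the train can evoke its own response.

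Convolved regressors could handle the rise, but their assumptions need examining. A canonical response fixes the size of the undershoot relative to the peak for everyone. Because the undershoots of early bursts overlap the responses to later ones, any departure from that size is absorbed into the estimated late amplitude. Someone with a weak undershoot would be assigned more late neural activity, and a proportional index would preserve the error. Whether these groups differ in undershoot is unknown, so it has to be measured.

For each participant, average the blocks against the final 4 s of rest, confirming that this baseline is flat. Extract the transient at 4 to 6 s, the sustained response at 12 to 20 s and the undershoot at 26 to 30 s after onset. Inspect the group timecourses for unequal rise times or a positive response to sound offset, either of which would compromise those windows. Report all three measures, then model sustained amplitude from group, transient and undershoot, using 97.5% intervals for the two comparisons with controls.

Reduced adaptation is credible when transients are comparable and the adjusted sustained difference remains above zero. A gap that vanishes on adjustment is ambiguous and does not support the claim. With 20 per group, a null result will not exclude a modest effect.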